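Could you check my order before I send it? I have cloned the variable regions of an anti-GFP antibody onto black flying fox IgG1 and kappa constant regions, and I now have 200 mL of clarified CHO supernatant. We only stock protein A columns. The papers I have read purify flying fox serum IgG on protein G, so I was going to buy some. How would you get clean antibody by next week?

Hold the order and use your protein A. Recombinant black flying fox IgG1 purifies on either resin. Serum may contain several subclasses with different preferences, whereas your antibody has just one, so choose by its own subclass and Fc contact residues.

Load the supernatant and wash with 25 mM Tris, 25 mM NaCl, pH 7.4. Elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, neutralise promptly and exchange into PBS. Save the flow-through, and buy protein G only if substantial intact antibody passes through a column loaded below capacity.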